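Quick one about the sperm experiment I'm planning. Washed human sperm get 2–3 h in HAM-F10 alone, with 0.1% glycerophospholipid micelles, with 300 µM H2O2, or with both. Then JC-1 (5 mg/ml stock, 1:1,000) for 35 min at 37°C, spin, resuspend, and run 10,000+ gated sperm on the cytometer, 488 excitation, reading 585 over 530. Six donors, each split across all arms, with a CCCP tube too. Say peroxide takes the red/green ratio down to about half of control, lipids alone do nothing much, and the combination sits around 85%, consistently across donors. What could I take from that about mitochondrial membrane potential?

I'd look first at what the micelles do besides treating the sperm. JC-1 is lipophilic, and roughly 8 µM dye meets about 1 mM lipid, which could compete for it. But a loading change large enough to explain the rescue should also shift the lipid-only ratio, and it doesn't. The medium, 0.1% dye solvent, tubes and spin are shared across arms.

Could background be supplying the signal? Flavins fluoresce green under 488 nm light, and oxidation can increase that. To halve the ratio, though, the added background would have to rival the green JC-1 signal. Sperm have little cytoplasm and stain brightly at this dose, so that is unlikely. A collapse with CCCP will confirm that the ratio follows potential.

Finally, the iron in Ham's F10 can turn peroxide into radicals, which the lipids might intercept outside the cells. That affects how protection happens, but the protection would still be real.

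I'd conclude that peroxide lowers mitochondrial membrane potential and that the lipids largely prevent this, avoiding about 70% of the fall in ratio. JC-1 isn't linear in voltage, so I'd report 50% and 85% as relative ratios, without treating them as percentages of the potential or as proof of membrane repair.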